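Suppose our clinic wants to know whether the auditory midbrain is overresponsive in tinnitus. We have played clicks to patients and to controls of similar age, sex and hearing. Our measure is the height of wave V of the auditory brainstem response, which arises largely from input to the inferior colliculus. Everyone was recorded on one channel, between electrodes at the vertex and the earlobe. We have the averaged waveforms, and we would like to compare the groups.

The measured response of a tiny nucleus depends on where you draw its border, whenever you build that response from voxels. That is why, in fMRI, a tinnitus increase found with hand tracings and the top tenth of voxels can fade with a shared template and fixed voxels. On the little evidence available, the border matters most, and it can affect patients more than controls. With images, you would change the border and the voxel rule separately before believing the difference.

But look at what we recorded. We have one voltage trace per person, from the same electrode positions. Nobody outlines a nucleus and nobody ranks voxels, so there is no second outline to try.

We can therefore proceed in the standard way. Use the same filters and artifact rejection for everyone. With group labels hidden, measure wave V from its peak to the following trough. Subtract the control mean from the patient mean, run Welch's t-test, and give the confidence interval. Then report what you have, which is an estimate of the group difference in wave V amplitude.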